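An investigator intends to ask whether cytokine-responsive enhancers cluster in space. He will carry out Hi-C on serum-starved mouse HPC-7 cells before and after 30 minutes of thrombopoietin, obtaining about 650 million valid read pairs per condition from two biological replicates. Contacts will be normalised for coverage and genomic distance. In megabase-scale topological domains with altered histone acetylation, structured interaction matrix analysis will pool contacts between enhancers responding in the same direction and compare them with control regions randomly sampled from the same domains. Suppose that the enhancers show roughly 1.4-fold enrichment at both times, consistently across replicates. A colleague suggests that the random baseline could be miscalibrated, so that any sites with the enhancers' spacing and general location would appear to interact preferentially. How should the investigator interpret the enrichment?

The colleague's suggestion requires some feature of spacing or location to raise contacts by about 40% after the corrections already made. The strongest candidates are that nearby loci touch more often, that some loci yield more reads, and that domains differ in compaction. Distance normalisation addresses the first, coverage normalisation the second, and drawing controls from the same domains the third. Pooling many pairs at this depth also makes sparse counts an unlikely explanation.

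Some bias could remain, for example if the enhancers occupy one subdomain or lie so close together that the distance correction is imprecise. Agreement between replicates would not exclude this, because both would share it. However, the residual would have to be large and in the same direction across many domains, and nothing described suggests that. It is more likely to adjust the size of the enrichment than to create it. Shifting each enhancer set along its domain while preserving its spacing would be an inexpensive check, with values near 1 expected.

A separate question is what the comparison can attribute to responsiveness. Active enhancers in general tend to contact one another, and random regions are mostly not enhancers. That could account for much of a 1.4-fold effect. The contacts would still be real, but claiming that responsive enhancers associate more than other enhancers would require unresponsive controls matched for acetylation.

The investigator should interpret the result as a modest, real preference for contact among enhancers responding in the same direction, relative to other sites in their domains. Because it is equally strong before stimulation, the association is already present in starved cells and shows no appreciable aggregate change after 30 minutes of thrombopoietin. This is a population average of pairwise contacts, so it does not establish that several enhancers gather simultaneously in each cell.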